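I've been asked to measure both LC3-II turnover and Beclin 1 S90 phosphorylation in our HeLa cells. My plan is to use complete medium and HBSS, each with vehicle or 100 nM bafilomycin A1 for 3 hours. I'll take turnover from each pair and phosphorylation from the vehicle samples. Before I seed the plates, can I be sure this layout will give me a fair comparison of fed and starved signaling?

Yes, the comparison is sound. Bafilomycin at this dose and time turns on S90 phosphorylation in well-fed HeLa cells, so a treated reference could hide part of the rise caused by starvation. My vehicle samples never meet the drug, which removes that problem whatever its mechanism. A band in the treated fed lane will be expected and won't spoil the experiment. I'll keep all four conditions, use the pairs for turnover, and report phospho-S90 over total Beclin 1 for starved versus fed vehicle samples.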